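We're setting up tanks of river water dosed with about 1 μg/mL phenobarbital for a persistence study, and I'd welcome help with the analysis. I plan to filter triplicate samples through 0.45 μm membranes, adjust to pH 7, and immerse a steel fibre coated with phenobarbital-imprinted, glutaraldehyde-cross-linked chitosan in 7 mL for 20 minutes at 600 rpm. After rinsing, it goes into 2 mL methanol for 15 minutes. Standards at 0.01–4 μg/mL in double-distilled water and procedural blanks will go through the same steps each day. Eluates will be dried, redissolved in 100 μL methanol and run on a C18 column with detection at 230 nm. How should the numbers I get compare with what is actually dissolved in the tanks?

Your detector responds to anything that absorbs at 230 nm and elutes with phenobarbital, so consider what a tank would show if the drug had disappeared. Humic material and breakdown products could still absorb, and distilled-water blanks wouldn't reveal them. However, to add even 10% to your starting result, they would have to survive extraction and rinsing, then coelute with a signal equivalent to 0.1 μg/mL. That is far above usual river concentrations of individual drugs. Humics mostly give an early or broad signal, and breakdown products will generally have different retention times. I would expect little or no peak without phenobarbital.

River water could also hide signal by reducing uptake relative to your standards, since organic matter can bind chitosan. A few milligrams per litre is comparable in mass to your dose, but humics diffuse more slowly and fit the imprinted sites poorly. Freshwater salt levels are low, and phenobarbital is too hydrophilic to bind dissolved organic matter appreciably. Matching pH deals with the main remaining difference, given its pKa of about 7.3. Modest suppression is therefore more plausible than a large loss, unless your water is unusually peaty.

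Carryover could make the drug seem persistent, but 15 minutes in 2 mL of methanol is comparable to the loading time and provides a large excess of good solvent. It is unlikely to matter near 1 μg/mL, and a procedural blank after the top standard would reveal it.

Your numbers should track the dissolved concentration closely, starting near 1 μg/mL and, as a rough estimate, falling within 10–20% of the true value, with any bias probably slightly low. Incomplete extraction and handling losses largely cancel because the standards undergo the same steps, so don't correct for them again. Running undosed river water with and without a known spike will put a figure on the remaining bias.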